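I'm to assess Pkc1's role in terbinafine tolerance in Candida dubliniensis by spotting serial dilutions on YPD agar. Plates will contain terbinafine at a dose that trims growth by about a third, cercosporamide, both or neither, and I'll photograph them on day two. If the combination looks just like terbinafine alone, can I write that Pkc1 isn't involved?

An overwhelming drug dose could hide enhancement, but mine leaves plenty of growth to lose.

What bothers me is drawing a negative conclusion from two chemicals poured together. If one neutralises the other's effect, an important target and an unimportant one can give identical plates.

In C. albicans, cercosporamide can give just that false negative with terbinafine, despite working with other ergosterol drugs. It reportedly protects hypersensitive mutants too, possibly by inactivation. I can only suspect this in a sister species on agar, but I'd risk ruling out a kinase that matters.

So I'll add plates with staurosporine, which reveals the effect in C. albicans, after titrating it on agar to a dose that barely affects growth. I'll spot a terbinafine-hypersensitive strain on every plate as well. If either inhibitor revives it on terbinafine, that inhibitor's negative result tells me nothing about Pkc1. If staurosporine enhances the drug, I'll record Pkc1 involvement as supported, pending genetic confirmation.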